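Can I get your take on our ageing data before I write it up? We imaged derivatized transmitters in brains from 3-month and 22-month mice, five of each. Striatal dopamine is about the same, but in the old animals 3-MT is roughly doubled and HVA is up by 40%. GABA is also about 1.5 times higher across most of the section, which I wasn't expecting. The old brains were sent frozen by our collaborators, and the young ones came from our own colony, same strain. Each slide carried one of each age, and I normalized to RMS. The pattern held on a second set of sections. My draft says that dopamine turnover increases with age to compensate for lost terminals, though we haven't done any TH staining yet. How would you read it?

I'd read this as a post-mortem difference until shown otherwise, and hold the draft. Age is completely confounded with who collected the brains. Both 3-MT and GABA rise within minutes of death, as released dopamine is methylated and GABA synthesis continues while its breakdown stalls. The widespread GABA increase is therefore the main clue. HVA can also rise after death with little change in dopamine, though it could reflect age, anaesthesia, stress or colony. Repeat sections and paired slides cannot separate these explanations.

- Compare both labs' killing methods, anaesthetics, times to freezing and storage, including any thaw in transit. Even a minute or two matters for 3-MT.
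- Image ATP, AMP, inosine and hypoxanthine on spare sections in negative mode. More breakdown in the old brains would support a handling effect, although similar profiles wouldn't exclude it.
- Check unnormalized intensities, because RMS scaling can create a global shift. Unchanged dopamine makes this less likely, but spray deuterated standards next time.

The deciding experiment is five or six mice per age from one site, collected in alternating order by one person with identical, timed freezing. If possible, heat stabilize the fresh brains at 95 °C first, since freezing only pauses enzymes and can leave GABA and HVA inflated. Heated tissue needs those deuterated standards, as RMS won't correct its uneven ion suppression. Focused microwave fixation is the better choice for 3-MT. If one site isn't feasible, ask your collaborators for young brains collected exactly as the old ones were.

Leave out compensation for now, since you have no evidence of terminal loss. It becomes a reasonable interpretation if TH or DAT staining falls and the metabolite increases survive matched collection.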